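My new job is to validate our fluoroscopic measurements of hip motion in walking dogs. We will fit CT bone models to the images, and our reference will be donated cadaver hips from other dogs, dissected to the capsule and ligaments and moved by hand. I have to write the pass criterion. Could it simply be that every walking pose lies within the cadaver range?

Living motion reportedly tends to stay inside cadaver ranges, so dogs may well pass. Still, one fire salamander's ordinary walking reads about 20° beyond pooled hip extension, for unresolved reasons. A mismatch alone therefore wouldn't prove our tracking wrong.

I'll pool several hips, screened for residual muscle and sparse sampling. For any overshoot, a colleague will independently redo the pelvic registration and image alignment for that pose and the nearest cadaver pose. Gaps within repeat error won't count. For lasting ones, I'll try comparing other dogs' whole strides. My criterion will send modest overshoots to review and fail interpenetration, disarticulation or very large gaps.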